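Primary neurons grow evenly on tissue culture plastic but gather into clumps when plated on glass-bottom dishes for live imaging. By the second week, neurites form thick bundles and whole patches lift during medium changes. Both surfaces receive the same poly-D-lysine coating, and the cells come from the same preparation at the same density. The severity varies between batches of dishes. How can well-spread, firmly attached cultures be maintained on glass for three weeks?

The likeliest problem is that poly-D-lysine adsorbs poorly to the glass, whose surface residues vary between batches. Neurons then stick to each other more than to the dish. I would clean the glass and strengthen the coating first.

1. Treat the glass with air or oxygen plasma for about a minute just before coating. Without a plasma cleaner, put 1 M HCl in the glass well for 15 to 30 minutes, then rinse thoroughly with sterile water. Check on one dish that the adhesive survives.

2. Coat overnight with 0.1 mg/mL high molecular weight poly-D-lysine (at least 70 kDa) in 0.1 M borate buffer, pH 8.5, going up to 0.5 to 1 mg/mL if needed. Rinse three or four times with sterile water, because free polymer is toxic.

3. Add laminin at 5 to 10 µg/mL for two hours at 37°C to support outgrowth, and plate without letting it dry.

4. Seed a well-dissociated suspension onto the glass, matching cells per unit area, and allow about an hour for attachment before topping up.

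5. Change only a third to half of the medium once or twice weekly, pipetting warm medium slowly against the wall. Keep the dishes in a larger covered dish with some sterile water to limit evaporation.

If patches still lift, replace the poly-D-lysine with 0.05 to 0.1% polyethyleneimine in borate buffer, rinsed very thoroughly, which often reduces clumping. The next fallback is a polymer coverslip dish, provided it suits your immersion oil and optics, or an astrocyte layer if a mixed culture is acceptable.

On your next preparation, compare your current method, cleaned glass with the new coating, and polyethyleneimine across two dish lots. Clumping usually shows within a week, but follow the best condition for the full three weeks, then reserve that lot.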